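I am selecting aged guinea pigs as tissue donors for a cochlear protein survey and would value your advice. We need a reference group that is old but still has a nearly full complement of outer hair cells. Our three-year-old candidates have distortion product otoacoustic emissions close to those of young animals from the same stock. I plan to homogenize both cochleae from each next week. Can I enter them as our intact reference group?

Calling them intact now could make missing cells look like reduced protein expression per cell. In aging mice, emissions can stay near young values where about half to three quarters of outer hair cells are absent. That estimate comes from males of a single strain and may not carry over to guinea pigs, so check directly.

1. Fix one cochlea per donor, along with young cochleae from the same stock.
2. Prepare whole mounts labeled with phalloidin and a myosin VI antibody.
3. Choose fields at measured distances along the entire spiral. Give the upper turns particular attention, since loss can begin there while low- and mid-frequency emissions look reassuring.
4. Score outer hair cells separately from inner ones over 100 micrometers, taking extra fields around gaps.
5. Calculate survival as 100 × aged density / mean young density at that location.

Assign reference status from these counts, remembering that one ear only approximates its partner. If you must homogenize everything, label the group "aged, emissions maintained" and acknowledge that considerable cell loss is possible.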